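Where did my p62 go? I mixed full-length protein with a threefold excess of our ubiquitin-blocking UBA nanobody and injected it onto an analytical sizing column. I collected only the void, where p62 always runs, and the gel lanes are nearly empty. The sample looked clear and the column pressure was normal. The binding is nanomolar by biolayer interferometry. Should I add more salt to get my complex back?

Repeat the run in the same buffer and collect through the free nanobody peak. Your complex may have eluted later, because a UBA nanobody can disrupt p62 oligomers without any damage to PB1. Run the oligomerization-defective K7A/D69A mutant separately, then check fractions at and slightly ahead of its position. Recovering the missing p62 there at full length points to disassembly rather than precipitation or cleavage. Only one nanobody provides the precedent, so confirm with negative-stain particle counts. If yours is disruptive, a degrader made from it may need densely clustered targets.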